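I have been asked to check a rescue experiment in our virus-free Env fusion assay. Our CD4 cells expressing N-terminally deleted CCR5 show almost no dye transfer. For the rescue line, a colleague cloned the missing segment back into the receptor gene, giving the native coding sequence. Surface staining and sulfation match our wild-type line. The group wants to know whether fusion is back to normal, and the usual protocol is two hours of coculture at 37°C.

Dye transfers when Env engages CD4 and coreceptor and completes fusion before losing activity. If the N-terminus is supplied as a separate peptide, engagement appears slow and peptide-dependent, and I would keep peptide present throughout a two-hour hold near 27°C before warming. Here, though, the segment is encoded in the receptor itself. This is intact CCR5, with no soluble piece to wait for. I will coculture all three lines at 37°C as usual and compare the fraction of effector-contacting targets that fuse.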